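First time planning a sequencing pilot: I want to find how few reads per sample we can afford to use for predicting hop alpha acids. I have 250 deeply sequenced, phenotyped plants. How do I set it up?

Do the pilot on the computer by randomly thinning the reads you already have and finding where prediction starts to suffer. This needs no new sequencing, provided you will use the same library method in production.

First, set a benchmark with the full data. Fit GBLUP to alpha acid values adjusted for year and site, using fivefold cross-validation repeated about ten times, and record the correlation between predicted and observed values. Keep families together if you intend to predict new crosses, and save the folds to reuse throughout. Set aside any triploids, which need different genotype calling.

Next, subsample the raw FASTQ files with seqtk, using the same seed for both files of a pair. For whole-genome sequencing, try 0.05, 0.1, 0.25, 0.5, 1 and 2× coverage. In hop, 1× is roughly nine million pairs of 150-base reads. For GBS, try 0.1, 0.25, 0.5, 1 and 2 million reads. Make three independent draws per level.

Rerun calling and imputation on every draw, using genotype likelihoods and dosages, because hard calls miss many heterozygotes at low depth. GLIMPSE2 suits whole-genome data with a phased reference panel built from your deep samples. STITCH works without a panel, while KGD suits shallow GBS. Keep test plants out of the reference panel, including its phasing, or low coverage will look misleadingly good. If you will predict shallow seedlings from these deep plants, thin only the test set. If future training plants will also be shallow, thin both.

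Plot predictive ability against cost per plant, including extraction and library preparation. Keep depths and imputation methods in this comparison even if their per-marker R² against the deep calls is poor, because weak imputations may still capture relatedness when summed over many markers. Choose the cheapest level within a margin fixed beforehand, such as 95% of the benchmark, comparing on matched folds and checking that it selects mostly the same top plants. If the benchmark itself is poor, you need more training plants or better phenotypes first.

Finally, order about 25% above that minimum to allow for uneven pooling, and confirm it with 48 to 96 fresh libraries before scaling up.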